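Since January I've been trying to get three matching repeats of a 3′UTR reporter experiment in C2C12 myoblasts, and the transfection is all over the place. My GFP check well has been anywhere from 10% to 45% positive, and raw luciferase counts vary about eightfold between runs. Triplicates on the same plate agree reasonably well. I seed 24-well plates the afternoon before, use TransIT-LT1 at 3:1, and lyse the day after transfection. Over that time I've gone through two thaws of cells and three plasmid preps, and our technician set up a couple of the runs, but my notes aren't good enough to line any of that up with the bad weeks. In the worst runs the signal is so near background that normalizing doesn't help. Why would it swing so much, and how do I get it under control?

My best bet is the density and condition of the cells. C2C12s grow fast enough that small seeding differences matter overnight, and they transfect poorly once crowded. Your agreeing triplicates also point to something that changes between runs. In order of likelihood:

1. Cell state varies. Thaw a low-passage vial, split every two days, and never let the stock exceed about 70% confluence. Count the cells, fix the interval between seeding and transfection, and aim for 50 to 60% confluence when adding complexes.
2. The plasmid preps differ. Endotoxin, nicking and RNA-inflated concentrations all reduce expression. Make one endotoxin-free midiprep of each construct for the whole series, and check them on a gel.
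3. Complexes are made differently. Agree on one recipe with your technician, starting with 0.5 µg DNA and 1.5 µL LT1 in 50 µL Opti-MEM per well. Bring the LT1 to room temperature, vortex it gently, and allow a timed 20 minutes for complexing.

One plate should separate these. Seed 10,000, 20,000 and 40,000 cells per well and transfect with one prep, including GFP wells. At the middle density, also compare your remaining preps and have your technician make a parallel mix. Read at 24 hours, with extra wells for 48 hours, which may give more signal if they stay subconfluent.

Then run three repeats on separate days within a few passages, photographing the cells at each transfection. Use fresh or single-use aliquots of luciferase substrate, since deteriorating substrate can add to the swing. Set acceptance rules beforehand, such as at least 25% GFP and both luciferases tenfold above untransfected wells. Raw counts can still differ two- or threefold. What should match is the normalized effect relative to the control UTR on each plate.

If efficiency stays low, try fresh LT1 alongside Lipofectamine 3000, or add the complexes to freshly trypsinized, counted cells, which removes overnight growth as a variable.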